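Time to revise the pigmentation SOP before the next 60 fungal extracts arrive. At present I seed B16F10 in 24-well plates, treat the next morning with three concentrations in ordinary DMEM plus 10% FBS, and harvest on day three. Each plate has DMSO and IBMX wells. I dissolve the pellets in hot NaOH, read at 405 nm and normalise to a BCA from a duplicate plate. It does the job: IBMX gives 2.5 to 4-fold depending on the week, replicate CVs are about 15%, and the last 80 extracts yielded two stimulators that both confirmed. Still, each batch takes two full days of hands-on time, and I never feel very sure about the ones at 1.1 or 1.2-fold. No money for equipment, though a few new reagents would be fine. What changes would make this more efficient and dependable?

Your assay is sound, so I'd mainly cut the handling by dropping the duplicate plate and screening in 96-well format. With 15% CVs, a 1.1 or 1.2-fold result is within noise, so you're right not to trust it.

Switch to phenol red-free DMEM, because B16F10 secrete much of their melanin and you can then read it without harvesting. Seed about 3,000 cells per well, fill the edges with PBS, and keep your three concentrations in triplicate, with six DMSO and three IBMX wells per plate. On day three, read A405 directly, subtracting cell-free extract blanks since fungal extracts are often coloured. Then change the medium and run resazurin on the same wells to normalise, flagging anything below 80% of vehicle.

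To reduce weekly drift, use one serum lot, a fixed seeding routine and a narrow passage range from one frozen bank. Express results as a percentage of each plate's IBMX response too, and repeat plates where IBMX falls below twofold.

Extracts that only amplify αMSH, which keratinocytes supply in skin, can look inactive here even when IBMX works. How common they are is unknown, so pilot your borderline extracts with the highest αMSH dose that does nothing alone (titrate around 0.2 nM), against that dose alone. If it adds hits, screen on that background and confirm with and without it.

Retest anything above about 1.3-fold, or showing a dose trend, on two separate days in your 24-well assay, and let the rest go.

Before committing, compare both formats using your two confirmed stimulators and a few negatives. If the direct read is too weak, stay with 24 wells, but run resazurin before lysing in the plate, which still eliminates the duplicate.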